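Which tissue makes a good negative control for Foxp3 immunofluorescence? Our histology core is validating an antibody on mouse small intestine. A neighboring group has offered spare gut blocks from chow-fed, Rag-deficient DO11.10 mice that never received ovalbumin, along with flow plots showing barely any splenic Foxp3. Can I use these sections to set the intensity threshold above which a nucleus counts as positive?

Those sections may contain real Tregs, so your threshold could erase true signal. In such mice, the Foxp3+ share of intestinal CD4+ T cells can be above wild type, despite a thymus without Tregs and a nearly negative spleen. The likely trigger is cross-reactive food or microbial antigen. Evidence is sparse and inconsistent between laboratories, so test this colony before relying on it.

Ask for fresh, untreated animals on the same chow. Run flow cytometry on lamina propria, epithelium, spleen and thymus beside wild type, recording counts and percentages. If you find gut Foxp3+ cells, confirm that they bear the transgenic receptor using KJ1-26, are absent from the thymus and are fewer in mice raised on purified casein diet. That diet only reduces the population, so it does not guarantee negative tissue either.

Helios, Neuropilin-1 and Treg-specific demethylation will not reveal their source, because these cells can match thymic Tregs on each.

For your threshold, use intestine from Rag-deficient mice without a receptor transgene, which lack mature T cells, alongside a wild-type positive control.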